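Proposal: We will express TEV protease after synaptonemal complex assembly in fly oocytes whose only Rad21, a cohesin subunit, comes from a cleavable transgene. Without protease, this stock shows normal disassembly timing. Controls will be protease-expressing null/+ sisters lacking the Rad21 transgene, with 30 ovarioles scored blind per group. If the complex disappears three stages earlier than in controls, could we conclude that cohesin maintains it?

Review: These controls receive an active treatment, and a baseline that does its own damage makes the tested effect look smaller. In some leukaemia lines, for unknown reasons, the "inactive" compound PIR3.5 kills more cells than the inhibitor it is meant to control for.

With cohesin, that danger arises when heterozygotes build cleavable subunits into the structure and then lose them. They can show about half the phenotype despite their wild-type allele, although laboratories differ, so anyone using such animals should check.

Your sisters, however, make only wild-type Rad21, which TEV leaves intact. They also cover protease toxicity, while the stock's normal timing clears the transgene itself. The conclusion would be justified. Proceed as written.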